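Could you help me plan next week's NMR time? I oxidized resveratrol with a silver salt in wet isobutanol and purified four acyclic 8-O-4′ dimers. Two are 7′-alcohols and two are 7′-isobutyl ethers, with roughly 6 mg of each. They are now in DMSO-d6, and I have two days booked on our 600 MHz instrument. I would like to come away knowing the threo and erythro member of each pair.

Most people would start by measuring J(7′,8′) and then turn to ROESY, but neither will sort your samples. In DMSO-d6, expect both alcohols to fall between the usual erythro range of 3–4 Hz and the threo range of 7–9 Hz, with practically no gap. The ethers are just as hard to tell apart, despite lacking that hydroxyl. Spend most of your booking on carbon shifts.

On the first day, run carbon spectra of all four at the same temperature and concentration, with enough resolution to trust differences of a few tenths of a ppm. Add HSQC and HMBC to establish which signal is C-7′ and which is C-8′. In the alcohols, C-7′ is near 76 ppm, well upfield of C-8′. In the ethers it moves to around 84 ppm and becomes the downfield signal of the two.

Then compare alcohol with alcohol and ether with ether. Within each pair, provisionally call the compound threo if both carbons lie further downfield. Expect a separation of 0.5–1 ppm.

For the second day, recover the alcohols, dry them thoroughly and dissolve them in acetone-d6. Measure the splitting of each H-8′ doublet, as hydroxyl coupling can complicate H-7′. Your proposed threo alcohol should come out near 7 Hz and its partner a little below 6 Hz. If the order is reversed, treat the assignments as unsettled. Experience with this check is limited, and it has not been established for ethers, so their labels will depend on the carbon comparison.

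When you write up, consult only published shifts from the same solvent. Acetone can push an erythro alcohol's carbons past the threo positions in DMSO and invert your conclusion. State that you have determined relative configurations by NMR comparison, and that the approach lacks crystallographic confirmation.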